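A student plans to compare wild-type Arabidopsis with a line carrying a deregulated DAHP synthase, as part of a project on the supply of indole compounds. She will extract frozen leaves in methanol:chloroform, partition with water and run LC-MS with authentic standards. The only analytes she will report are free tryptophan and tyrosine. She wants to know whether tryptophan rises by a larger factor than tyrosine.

**Question 1. When does this kind of extraction give a misleading amino acid value?**

It does so when phenylalanine is measured in leaves rich in arogenate. That precursor is unstable to acid and heat, and about half becomes phenylalanine during unbuffered preparation, so Arabidopsis values can be up to six times too high. Measuring phenylalanine in such leaves calls for cold handling, phase separation at pH 10 and alkaline resuspension. It also requires chromatographic separation, because arogenate gives phenylalanine ions after the column.

**Question 2. Does the student need to change her preparation?**

She does not. Her engineered line can be expected to hold a great deal of arogenate, and some will convert in her tubes. However, she is reporting only tryptophan and tyrosine, and neither is affected by that conversion. The extra phenylalanine enters none of her calculations. A comparison of buffered and unbuffered portions would answer a question that she is not asking.

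**Question 3. How should she carry out the measurement?**

With samples on ice, she extracts 30–40 mg of weighed frozen powder for an hour in 400 µL of 2:1 methanol:chloroform containing 25 µM norvaline, then centrifuges at 4 °C. She adds 75 µL of chloroform and 135 µL of water to 175 µL of supernatant, vortexes and centrifuges again. She freeze-dries 250 µL of the upper phase and dissolves it in 100 µL of 80% methanol.

She identifies each amino acid by mass and by its standard's retention time, divides its area by the norvaline area, converts that to an amount with a calibration curve, and divides by tissue weight. For each plant she then takes the logarithm of tryptophan over tyrosine and compares this between genotypes. A higher value in the engineered line means that tryptophan rose by the larger factor. She should go ahead with the ordinary water partition.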